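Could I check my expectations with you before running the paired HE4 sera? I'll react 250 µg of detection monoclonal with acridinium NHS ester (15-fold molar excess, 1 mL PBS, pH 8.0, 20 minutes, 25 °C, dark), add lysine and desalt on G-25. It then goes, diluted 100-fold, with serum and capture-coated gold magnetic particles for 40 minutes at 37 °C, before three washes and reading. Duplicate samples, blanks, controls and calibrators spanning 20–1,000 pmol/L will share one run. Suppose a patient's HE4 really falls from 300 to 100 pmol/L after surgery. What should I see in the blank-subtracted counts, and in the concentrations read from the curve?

The obvious expectation is that the signal follows the antigen. In a sandwich assay, each captured HE4 molecule holds labelled antibody on the particles, so a third as much HE4 should give roughly a third as much light above the blank.

What could undo that? Since serum, particles and detection antibody are incubated together, I'd wonder about a hook effect, in which excess antigen occupies the two antibodies separately and prevents sandwiches from forming. That would depress the preoperative signal and hide some of the fall, but HE4 would have to approach the concentration of antibody sites. Your 250 µg of IgG is about 1.7 nmol. Recovered in perhaps 1.5–2 mL and diluted 100-fold, it gives a working solution of roughly 10 nmol/L, against 0.3 nmol/L HE4 in the higher sample. With comparable volumes of serum and reagent, that is about a thirtyfold excess, and an ordinary dose of capture particles should also have capacity to spare. Your calibrators go through the same incubation and extend more than threefold above that sample, so any flattening would be visible in the curve.

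The exact labelling yield and the fraction of antigen captured in 40 minutes will set the absolute counts, which I can't predict, but samples and calibrators share those factors within the run. A little curvature could move the count ratio away from exactly three, and reading from the fitted curve corrects for it.

So the straightforward expectation holds. The postoperative blank-subtracted counts should be roughly one third of the preoperative counts, and the concentrations should read close to 300 and 100 pmol/L, a fall of about 67%, within ordinary assay scatter.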